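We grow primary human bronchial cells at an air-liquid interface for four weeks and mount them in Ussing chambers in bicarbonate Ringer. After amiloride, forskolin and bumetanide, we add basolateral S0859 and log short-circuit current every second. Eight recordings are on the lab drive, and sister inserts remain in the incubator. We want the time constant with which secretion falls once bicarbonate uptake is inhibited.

Do not fit from the moment of addition. In these cultures S0859 first evokes a small, transient rise, which creates a false delay and distorts τ.

1. Give sister inserts amiloride, CFTRinh-172, forskolin and bumetanide, then S0859 or vehicle. The rise survives CFTR block, so this reveals its size and duration. If S0859 matches vehicle, fit normally.
2. For existing recordings, exclude that duration. Alternatively, subtract the baseline-corrected control, but only if it returns to baseline. Some preparations lose current to S0859 without CFTR, and subtraction would then erase real inhibition.
3. For new recordings, try apical CaCCinh-A01. It inhibits the rise, suggesting calcium-activated chloride channels, although the evidence is thin. Use the lowest effective concentration, and omit it unless it both removes the rise and spares forskolin-stimulated current, since it can inhibit CFTR.
4. After mixing, fit the usable trace to I(t) = I∞ + A·exp(−t/τ), with plateau I∞ and amplitude A.
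5. Confirm that a later start gives a similar τ. If the rise overlaps most of the decline, report only plateau inhibition.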